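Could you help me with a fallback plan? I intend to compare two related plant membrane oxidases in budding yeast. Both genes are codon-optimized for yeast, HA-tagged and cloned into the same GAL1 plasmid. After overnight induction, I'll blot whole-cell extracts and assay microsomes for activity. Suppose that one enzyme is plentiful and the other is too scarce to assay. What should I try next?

Most people would blame rare codons, but your optimization makes that unlikely. I would look instead at your reliance on a single default for two different things. Defaults lie closer to some candidates' needs than others', and the unlucky ones look inherently weak. In mass spectrometry, certain highly charged peptides give poor fragment signals at the standard collision energy but good ones at a much lower energy, probably because a spare proton makes them break easily.

Your default is the backbone, and the scarce oxidase may be the candidate it serves badly. You might abandon a usable enzyme as unstable or inactive. Mammalian vectors can limit one coding sequence much more than a related one, enough to explain nearly the whole gap. The 5′ untranslated region is a suspected contributor. The evidence is slight, and whether this applies to your yeast needs testing.

Before trying protease-deficient strains or measuring turnover, move both genes into a vector with a different 5′ untranslated region. Leave the tags and the bases immediately around the start codon alone. Include the strong enzyme, since it may rise too. Grow independent transformants of all four combinations together, blot serial dilutions, and compare the enzymes' ratio between vectors. If the backbone is contributing, that ratio should change. Then compare activities at matched protein levels, even if each enzyme needs its own vector, subtracting the background of control cells.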